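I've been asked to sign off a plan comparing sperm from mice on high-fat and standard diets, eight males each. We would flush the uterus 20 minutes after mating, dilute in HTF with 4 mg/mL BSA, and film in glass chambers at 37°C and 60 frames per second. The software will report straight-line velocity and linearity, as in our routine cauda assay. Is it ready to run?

We're keeping the method while changing where the cells come from. Whatever keeps cells off a wall depends on their surface, and cells with a different history may not be protected. A tracker can then mistake anchored, wriggling cells for bad swimmers.

Our protection is albumin, and our sperm will have met accessory gland secretions, which probably alter their surface. Anchored ones would drag down both measures, and a diet that changed stickiness would seem to change swimming.

So it isn't ready. On limited evidence, about three quarters of fresh ejaculated mouse sperm stick to glass by the head despite BSA, against under a tenth of epididymal sperm. I'll dip warm, clean slides and coverslips in molten 0.5–1% agarose, dry them, assemble with 100 µm spacers and rehydrate with warm medium. Then I'll split a fresh flush between coated and bare chambers. If the coating works, attachment should fall to about 10% or less with tails beating normally. Only then will we start, measuring unattached tracks and reporting each male's attached fraction.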